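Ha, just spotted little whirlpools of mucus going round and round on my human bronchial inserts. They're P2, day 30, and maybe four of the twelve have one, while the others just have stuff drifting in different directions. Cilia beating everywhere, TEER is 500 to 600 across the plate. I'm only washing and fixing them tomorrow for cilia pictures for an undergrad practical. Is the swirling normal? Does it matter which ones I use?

Yes, that's normal! They're often called mucus hurricanes, and they form when neighbouring cilia coordinate their beating and drive mucus round the circular insert. The others just have more local coordination. With widespread beating and that TEER, any of the twelve should give good pictures.

For tomorrow:

1. Film a whirlpool before washing, since the students will enjoy seeing the cilia at work.
2. Soak the apical surface in warm PBS with calcium and magnesium for 10 minutes at 37°C, aspirate gently and repeat. The swirling ones may need a third wash, as leftover mucus hides cilia.
3. For fluorescence, fix both sides in 4% paraformaldehyde for 15 to 20 minutes, permeabilise and stain for acetylated alpha-tubulin. Mount cells upwards, with a spacer so the coverslip doesn't flatten the cilia.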